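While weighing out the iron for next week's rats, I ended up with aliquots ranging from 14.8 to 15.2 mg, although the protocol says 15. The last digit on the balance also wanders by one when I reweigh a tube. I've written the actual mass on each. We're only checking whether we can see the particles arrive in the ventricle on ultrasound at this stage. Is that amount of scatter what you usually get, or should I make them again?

That scatter is normal, so keep them. You're within about 1.3% of the target, far less than you could notice on ultrasound, and a wobble of one in the last digit is ordinary balance behaviour. With the actual masses on the tubes, they're ready for next week.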